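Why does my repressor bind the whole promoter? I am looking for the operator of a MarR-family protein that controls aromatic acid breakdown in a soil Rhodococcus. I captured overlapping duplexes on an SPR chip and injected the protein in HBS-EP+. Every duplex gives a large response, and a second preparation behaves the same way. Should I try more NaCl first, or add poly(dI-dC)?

Best answer: Before trying either, look for cysteine in your sequence. One per monomer is enough to join neighboring dimers through disulfides, and HBS-EP+ has no reductant to prevent that. SPR measures mass, so linked dimers can give large signals everywhere and bury the operator. Salt and competitor leave those bonds intact.

If you find a cysteine, pre-reduce the protein and rerun the screen with fresh 1 mM DTT in both the running and dilution buffers. Change nothing else. If only a few duplexes still bind, oxidation was probably hiding the specificity, and you can truncate and align those duplexes to locate the site. For follow-up runs, use 10, 100 and 1,000 nM protein with an unrelated duplex, because the real interaction may be weak.

The evidence for this effect comes from one repressor, so check yours. Run reduced, untreated and peroxide-treated samples on nonreducing SDS-PAGE and look for larger bands that reductant removes. If reduction makes no difference, move on to electrostatic binding, aggregation and sticking to the chip.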